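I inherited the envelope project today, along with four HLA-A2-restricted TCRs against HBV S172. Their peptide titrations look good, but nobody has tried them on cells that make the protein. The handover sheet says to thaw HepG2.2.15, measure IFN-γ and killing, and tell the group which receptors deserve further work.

If all four came back blank, I couldn't reject any. S172 TCRs can miss HepG2.2.15 yet recognize other envelope-expressing cells. Scarce envelope plus modest avidity may explain that, though the evidence is thin and background could matter too.

I'll therefore vary both from the first plate. Beside HepG2.2.15, I'll run high-envelope HepG2-SML and S-transfected HeLa expressing HLA-A2, plus envelope-free controls for both backgrounds. A core18 control can't vouch for S172. I'll count a failure only where some other S172 TCR responds specifically.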